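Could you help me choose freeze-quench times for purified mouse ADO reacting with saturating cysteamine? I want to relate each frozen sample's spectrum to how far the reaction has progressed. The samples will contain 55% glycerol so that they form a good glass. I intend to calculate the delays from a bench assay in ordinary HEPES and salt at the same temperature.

Borrowing delays from a plain-buffer assay is customary, but here you would freeze too late. Despite its viscosity, 55% glycerol makes this enzyme oxidize cysteamine about 2.5 times faster at saturation and seven times faster well below KM. Swapping in sucrose or PEG-200 creates another mismatch, because both inhibit.

Measure initial hypotaurine formation in the actual freezing mixture, in triplicate, against enzyme-free blanks and standards made in that mixture. Include the enzyme stock's glycerol in the total you report. Keep both experiments at 55%, and set your delays from that rate.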